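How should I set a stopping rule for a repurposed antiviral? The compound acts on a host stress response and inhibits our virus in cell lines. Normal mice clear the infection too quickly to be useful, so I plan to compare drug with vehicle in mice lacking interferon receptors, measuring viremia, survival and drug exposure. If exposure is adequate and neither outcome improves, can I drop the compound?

Most people would check the drug levels, perhaps try a higher dose, and then give up. But adequate exposure cannot tell you whether the compound works in that strain's cells. Trifluoperazine inhibits dengue in wild-type mouse macrophages, yet it is inactive at the same concentration in macrophages from receptor-deficient AG129 mice and does not improve those animals' survival. It may need interferon signaling, even though its effect in cell lines depends on endoplasmic reticulum stress. Your compound could have a similar weakness, so check, preferably before dosing any animals.

1. Prepare bone marrow-derived macrophages from your deficient strain and from wild-type mice.
2. Infect both sets and treat each with drug or vehicle. For trifluoperazine and dengue, a multiplicity of infection of 5 with 10 µM drug for 24 hours is workable. Adapt these conditions to your system, keeping them identical between strains.
3. Confirm that the cells remain viable and that the virus grows in both vehicle groups.
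4. Measure viral RNA and infectious titer.
5. Calculate the reduction for each strain against its own control, as log10(vehicle value / drug value). Comparing treated wells directly across strains would confuse the drug's effect with differences in viral growth.

The result that matters most is whether the deficient cells respond. If only wild-type cells do, you have a strain difference. You would need receptor blockade or knockouts on a matched background to attribute it to interferon, and it would still leave open whether the drug can treat an animal.

Write your rule with two branches. If the deficient cells respond and the mice gain nothing despite adequate exposure, count that failure fully against the compound. If only wild-type cells respond, record efficacy as unresolved, neither drop nor promote the compound, and test it next in an interferon-competent system such as primary human cells.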